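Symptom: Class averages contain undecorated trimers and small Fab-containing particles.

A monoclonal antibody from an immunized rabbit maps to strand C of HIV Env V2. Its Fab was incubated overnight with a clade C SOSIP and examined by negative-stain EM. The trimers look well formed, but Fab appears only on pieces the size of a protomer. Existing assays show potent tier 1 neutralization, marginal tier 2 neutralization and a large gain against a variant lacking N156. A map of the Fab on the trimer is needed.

The gain in potency without N156 is the telling detail. That glycan steadies the apex, so an antibody that benefits from its loss may need occluded-open Env. In this state the protomers turn outward without separating, uncovering parts of V2 while V3 stays covered. The small particles therefore do not prove that Fab destroys trimers, and collecting more images of a closed antigen is unlikely to help.

Diagnosis: Reconstruct the small classes and place the result on closed and occluded-open trimer models. A Fab that collides with a neighboring protomer only in the closed model probably needs more room.

Remedy: Make the soluble trimer with N156Q. Leave its other stabilizing features in place, and keep N160, whose loss can weaken binding. Bound trimers may go from undetectable to obvious in class averages.

Purification: Measure PGT145 binding before committing the batch to that resin. Certain N156 mutants lose most of this binding and produce more non-native particles, and it is unknown whether strain, substitution or stabilization decides this. If binding is good, use PGT145 affinity and size exclusion. If it is weak and the Env binds 2G12, consider 2G12 affinity and size exclusion. Either way, see intact trimers by EM before introducing Fab.

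Grids: Begin by combining 10 µg of trimer with 36 µg of Fab in 100 µL, and leave it overnight at 22°C. Dilute, treat with 0.08% glutaraldehyde for five minutes, quench with Tris, concentrate and stain.

Validation: Fit both trimer models to the new map, and make sure the earlier Fab-protomer volume matches its epitope and approach angle. Image the matched parent with Fab to isolate the glycan's effect. Inspect the mutant alone for spontaneous opening, because a bound structure cannot reveal whether Fab caused it.

Limits: This remedy rests on a few macaque antibodies at low resolution, and glycan removal may not suffice. If it fails, change the Env strain and redo the purification checks. It is unsuitable for canonical apex broadly neutralizing antibodies, which prefer closed Env and usually require N156.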